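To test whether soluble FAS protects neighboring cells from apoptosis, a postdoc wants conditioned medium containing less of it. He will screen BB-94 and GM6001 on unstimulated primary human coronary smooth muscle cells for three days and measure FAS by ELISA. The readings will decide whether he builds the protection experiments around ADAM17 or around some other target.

This plan could steer the whole project away from a useful target. Both compounds lower soluble FAS only weakly in primary human vascular smooth muscle cells, even though silencing ADAM17 lowers it. The reason for the mismatch remains open.

If the drugs disappoint, he should compare two independent ADAM17 shRNAs with a non-targeting control, verify depletion, and measure FAS per cell in medium conditioned for 72 hours. If both shRNAs reduce it, he should take ADAM17 forward as a candidate for the protection experiments.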